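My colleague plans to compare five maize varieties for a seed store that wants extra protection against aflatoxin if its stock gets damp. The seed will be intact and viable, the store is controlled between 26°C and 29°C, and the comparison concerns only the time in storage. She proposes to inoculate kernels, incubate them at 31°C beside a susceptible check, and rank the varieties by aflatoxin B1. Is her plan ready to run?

Her plan fits the job. A ranking made at 31°C can mislead when kernels will face greater heat. At a constant 35°C, resistant maize can become as contaminated as a susceptible landrace while producing few spores, a failure so far demonstrated in only one accession with one isolate. If she were choosing parents for a hot region, I would ask for a second set of flasks at 35°C.

This store, however, goes no higher than 29°C, and she is making no claim about the field. Even the line that fails at 35°C keeps toxin low in intact living kernels at both 25°C and 31°C. Extra flasks in a hotter incubator would test a condition this seed will not meet.

She should condition whole, viable kernels of the five varieties and the check to 25% moisture, then apply a local toxigenic isolate at about 350,000 spores per gram. Each entry needs three 10 g flasks, held for five days before toxin analysis. Go ahead at 31°C, and favor the varieties that stay low while the check runs high.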